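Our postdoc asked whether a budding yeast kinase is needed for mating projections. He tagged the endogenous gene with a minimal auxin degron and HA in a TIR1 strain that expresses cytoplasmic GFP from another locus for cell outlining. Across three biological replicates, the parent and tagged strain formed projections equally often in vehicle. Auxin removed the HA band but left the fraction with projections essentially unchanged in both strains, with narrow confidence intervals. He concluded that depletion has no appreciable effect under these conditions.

His reading is sound. A flat response to auxin deserves suspicion when a fluorescent protein is fused to the target along with the degron, because the fusion may have lost so much activity that the control cells already show the defect. Here GFP is a separate protein, present in both strains. The kinase carries only the small tag, and the tagged cells form projections as readily as their parent. There is no hidden baseline defect to account for the result.

He should finish the analysis as usual. For each replicate, he divides the fraction with projections in auxin by the fraction in vehicle and subtracts that ratio from one. The mean and confidence interval show how large an effect the data could still allow. The immunoblot and parental measurements belong beside that estimate.

No new strain is needed. His wording is suitably limited, because it describes depletion to the level seen on the blot, at the pheromone dose and time tested. He can write it up and move to the next candidate.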